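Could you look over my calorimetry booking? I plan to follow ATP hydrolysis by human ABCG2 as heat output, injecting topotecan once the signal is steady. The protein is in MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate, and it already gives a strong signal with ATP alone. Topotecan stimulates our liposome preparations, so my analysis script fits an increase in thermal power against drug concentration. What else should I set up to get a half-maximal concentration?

Let the fitted amplitude be negative, because topotecan will probably reduce heat production. Use v = (1 − f) × v_empty + f × v_loaded, with the drug-bound fraction f saturating as concentration rises. Nanodiscs speed up empty ABCG2 enough that carrying topotecan becomes the slower cycle, possibly through delayed closure. Subtract dilution heats, and run 50 µM estrone-3-sulfate separately, which should show that the rate can still rise. Evidence for this reversal is limited, so confirm it with fresh discs. A decrease is fully compatible with topotecan being transported.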